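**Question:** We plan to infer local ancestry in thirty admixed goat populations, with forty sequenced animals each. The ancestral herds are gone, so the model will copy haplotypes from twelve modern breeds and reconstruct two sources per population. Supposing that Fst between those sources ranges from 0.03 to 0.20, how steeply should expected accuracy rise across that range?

**Best answer:** Your sources are seen only through substitutes. Two things can differ greatly and still be hard to separate if every available reference resembles both equally. Here the references are modern breeds, so Fst probably promises too much wherever no breed leans towards either ancestral herd.

Across real human populations, source Fst can be essentially unrelated to expected accuracy. Panel contrast, Rst, does modestly better. That rests on one method, and for goats it is only a suspicion, but be ready for a flat line.

To check, estimate Fst between each source and each breed. For every breed, square the difference between its two values and divide by their mean, then average over breeds to get Rst. Plot expected accuracy against both statistics. Because expected accuracy can itself be optimistic, also simulate admixture with the true source breeds withheld from the donors.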